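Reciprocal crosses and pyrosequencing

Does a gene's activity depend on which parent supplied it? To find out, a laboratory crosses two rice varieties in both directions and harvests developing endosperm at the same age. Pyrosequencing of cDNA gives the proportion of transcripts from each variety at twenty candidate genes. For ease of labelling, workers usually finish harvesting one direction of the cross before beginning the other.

This routine makes cross direction inseparable from harvest time. Each allele seems a perfect internal control for its partner, but division removes only the factors they share. If one variety's allele is more sensitive to sunlight or temperature, the proportion changes during harvest and can imitate a parental effect. Drift over an hour or two can rival modest biological differences, although its size must be checked for each assay.

Grow the two kinds of mother plant side by side in randomised blocks, and harvest them in turn, recording time, position and worker. After correcting for the endosperm's two maternal genome copies, fit a precision-weighted regression:

log2(variety A/variety B) = direction + block + worker + f(order within worker).

Here f is a cubic, or a straight line for small experiments. Present the direction effect with and without f. Under linear drift, omitting it adds a bias equal to the slope times the gap between the groups' mean harvest times.

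For existing material, first plot direction against order. If the groups do not overlap, label the result confounded and harvest again, even when neither group shows an internal trend.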